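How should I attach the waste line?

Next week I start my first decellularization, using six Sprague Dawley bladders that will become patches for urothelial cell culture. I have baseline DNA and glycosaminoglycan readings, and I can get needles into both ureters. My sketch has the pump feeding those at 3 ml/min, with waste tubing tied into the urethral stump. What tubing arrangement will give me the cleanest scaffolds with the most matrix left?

Cut the apex off each bladder and let it drip freely into a dish, with no waste tubing attached. Feed both ureters as planned. If the wall bulges or liquid collects inside, clear the opening or trim it wider.

Sending waste through the urethra inflates the organ without cleaning it better. You would keep roughly two to three times as much DNA, thin the wall and lose much of the collagen and glycosaminoglycan. The evidence is modest, so check your first patch against your baselines and with DAPI.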